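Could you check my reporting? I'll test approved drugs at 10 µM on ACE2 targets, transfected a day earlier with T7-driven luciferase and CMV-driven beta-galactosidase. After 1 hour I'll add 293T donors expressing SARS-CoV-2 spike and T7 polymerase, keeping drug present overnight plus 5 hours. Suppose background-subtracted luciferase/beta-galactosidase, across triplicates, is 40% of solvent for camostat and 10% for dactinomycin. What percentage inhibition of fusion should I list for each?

The arithmetic gives 60% and 90% reductions in normalised signal, but whether these measure fusion depends on every step between membrane merger and light. Fusion lets donor T7 polymerase reach the target's plasmid. That plasmid must then be transcribed, the RNA translated, and the luciferase remain active until lysis. All of this happens after drug addition, so blocking any step looks like blocking fusion.

Dactinomycin binds DNA and obstructs transcription, including transcription by T7 polymerase. At 10 µM it is far above the concentrations that shut down cellular transcription, and it has an hour to enter the targets before the donors arrive. Cells could therefore fuse normally and make very little luciferase. Overnight exposure can also kill cells and reduce continued production of spike and polymerase.

The denominator does not correct for this. Beta-galactosidase has accumulated for a day before treatment and is fairly stable, so much of it remains after transcription stops, whereas essentially all the luciferase must be made afresh. If, as a rough illustration, beta-galactosidase stayed at half the solvent value while luciferase fell to 5%, the ratio would be 10% with no change in fusion. The artefact is large enough to explain the whole result.

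Camostat has no comparable action on expression at this concentration. It inhibits serine proteases such as TMPRSS2 that activate spike, so reduced fusion is a reasonable reading if the targets have such a protease and raw beta-galactosidase is near the solvent value.

Camostat can be listed as about 60% inhibition of fusion by this reporter assay. Dactinomycin should be listed as "90% reporter reduction; fusion inhibition not determinable because of transcriptional interference". Both should be counterscreened in cells containing T7 polymerase and the reporter together, with drug added before luciferase accumulates. Any real effect of dactinomycin on fusion needs a short assay using preformed components, such as dye mixing or split-luciferase complementation.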